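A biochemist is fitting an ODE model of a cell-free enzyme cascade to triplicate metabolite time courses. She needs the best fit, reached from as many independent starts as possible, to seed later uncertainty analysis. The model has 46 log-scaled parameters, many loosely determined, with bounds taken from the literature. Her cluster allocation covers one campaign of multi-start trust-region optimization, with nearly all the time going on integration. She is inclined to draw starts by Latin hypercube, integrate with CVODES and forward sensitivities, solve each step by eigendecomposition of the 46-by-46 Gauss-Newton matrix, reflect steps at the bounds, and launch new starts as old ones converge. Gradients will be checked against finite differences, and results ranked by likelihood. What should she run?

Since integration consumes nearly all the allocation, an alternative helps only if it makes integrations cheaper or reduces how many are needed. The step solver should therefore be judged by where its steps lead, however quickly it runs. With only one campaign, it is worth asking whether anything shows that full-space steps need fewer integrations. They minimize the local quadratic best, but with many loose parameters that quadratic may be a poor guide to the likelihood.

Theory leaves the matter open, and the answer so far rests on limited experimental evidence. Restricting each step to two dimensions, spanned by the gradient and the Newton direction, often yields more successful starts for the same effort, possibly because it is less exposed to errors in the curvature. Experience elsewhere is mixed, so the advantage needs confirming here.

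She should run reflective Gauss-Newton with the two-dimensional solver and leave the rest of her plan intact. Repeating a small opening batch of starts with the exact solver will let her compare arrivals at the best fit per gradient evaluation. She should switch only if that clearly favours exact steps.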